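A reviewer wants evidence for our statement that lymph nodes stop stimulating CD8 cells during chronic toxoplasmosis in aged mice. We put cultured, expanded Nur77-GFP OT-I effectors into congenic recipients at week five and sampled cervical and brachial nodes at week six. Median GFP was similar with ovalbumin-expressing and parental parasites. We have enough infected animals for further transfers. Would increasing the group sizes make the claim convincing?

Adding mice is the standard way to strengthen a negative result, but it cannot rescue a readout that misses the response. Expanded effectors can have matching GFP a week after transfer while several times more of them have divided out a dye in antigen-bearing hosts. This is poorly characterised beyond one setting, so test it in your aged animals before keeping the claim.

Spend the remaining mice on transfers of cells freshly stained with CellTrace Violet, keeping the two infections matched for age and duration. Seven days later, find donors by their congenic marker and determine what percentage have become as dim as host CD8 cells. Take the ovalbumin group's average minus the parental group's, separately for cervical and brachial nodes, and include experiment as a blocking factor.

If that difference is consistently above zero, stimulation continues and your statement should be withdrawn, whatever GFP shows. Antigen-dependent accumulation of dye-negative donors in the brain would support this.

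Do not use brachial values as background, since they may equal cervical values despite scant parasite DNA. Also tell the reviewer that dye alone cannot show where division happened.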